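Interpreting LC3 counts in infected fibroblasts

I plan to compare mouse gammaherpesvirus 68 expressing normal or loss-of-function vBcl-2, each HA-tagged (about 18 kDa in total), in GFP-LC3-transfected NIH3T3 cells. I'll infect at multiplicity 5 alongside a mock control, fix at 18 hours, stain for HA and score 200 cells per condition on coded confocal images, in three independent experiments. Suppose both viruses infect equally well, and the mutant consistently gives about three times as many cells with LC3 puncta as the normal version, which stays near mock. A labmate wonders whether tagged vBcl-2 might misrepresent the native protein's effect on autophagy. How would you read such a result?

The informative detail is that the virus carrying tagged, normal vBcl-2 stays near mock. An HA tag adds nine residues, roughly 1 kDa of your 18 kDa protein, and even a small addition could matter if it obstructed the groove that binds Beclin1 or disturbed membrane targeting. But a tag that disabled vBcl-2 would make the normal version behave like the mutant, with both giving many puncta. That would shrink the difference you are measuring, and you have a consistent threefold gap.

For the tag to create that gap, it would have to give vBcl-2 a suppressive activity that the native protein lacks, and that new activity would also have to disappear with your mutation. This is far-fetched for a short epitope on a protein whose Beclin1 binding already explains the effect. Both viruses carry the same tag, so the mutation is what distinguishes them. The tag could shift potency slightly, but the normal version evidently has enough activity to hold puncta at about baseline.

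I would therefore read the result as good evidence that functional vBcl-2 restrains autophagosome accumulation during infection of these fibroblasts. Infection provides a stimulus that raises LC3 puncta, which the mutant reveals and the normal protein counteracts, as expected for an inhibitor of Beclin1-dependent autophagy. Equal infection rules out a simple difference in how many cells received virus, the mock accounts for puncta caused by transfection and GFP-LC3 expression, and coding the images protects against scoring bias.

Report the percentage of GFP-positive cells with puncta, scoring HA-positive cells in the infected cultures and using one threshold throughout. Show the three experiments as your independent replicates. You can go ahead as planned, and you do not need an untagged pair of viruses to draw this conclusion.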